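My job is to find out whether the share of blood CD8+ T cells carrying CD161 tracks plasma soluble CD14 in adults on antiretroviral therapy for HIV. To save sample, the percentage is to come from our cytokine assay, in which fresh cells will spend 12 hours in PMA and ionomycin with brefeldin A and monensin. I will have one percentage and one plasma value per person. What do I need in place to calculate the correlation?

That stimulation lowers the surface CD161+ fraction, so I would be correlating an undercount. Staining after permeabilization finds more positives, though the evidence is slim. I'll therefore split stimulated and unstimulated cells from the same donor and stain CD161 before fixation or after permeabilization, comparing the conditions within each order.

If surface frequency holds, I'll keep that stain. If it drops and the later stain restores signal and narrows the gap, with CD161-negative populations still negative, I'll correlate that value, calling it combined surface and intracellular CD161. Otherwise, I'll use CD161 measured before stimulation.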